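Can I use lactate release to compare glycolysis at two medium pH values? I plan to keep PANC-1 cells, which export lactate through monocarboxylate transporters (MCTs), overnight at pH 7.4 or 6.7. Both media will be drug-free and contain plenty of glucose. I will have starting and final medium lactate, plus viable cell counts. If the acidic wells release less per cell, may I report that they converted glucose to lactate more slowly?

Compare lactate released per viable cell over the whole night. If that is lower in acid, you can report slower fermentative glycolysis.

1. Sample each well at the start and end, and include cell-free wells of each medium.
2. Read the samples against lactate standards made in the matching medium.
3. Subtract the starting concentration from the final one, correct for any change in the blanks, and multiply by the medium volume.
4. Divide by the elapsed time and the average viable cell number, so that poorer growth isn't mistaken for slower metabolism.
5. Record final medium pH, since the cells will add acid of their own, and compare the rates.

People get into trouble with such data when they treat transport capacity and glycolytic rate as interchangeable. In highly glycolytic pancreatic cultures, an MCT inhibitor can acutely remove most lactate permeability and barely change overnight output, possibly because retained lactate drives efflux through the remaining transporters. Labs differ on this: output can stay down in breast cancer and osteosarcoma lines, and lactate itself slows glycolysis in mouse T cells. Anyone claiming that export limits production therefore needs to check their own cells for sustained output, permeability early and late in treatment, intracellular pH and tolerance of added lactate.

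You, however, are changing medium pH without a drug and asking only whether production falls. Cells can hold very little lactate compared with what they release overnight, so a sustained drop in release reflects a drop in net production. That is also the expected result. Acidic medium acidifies the cytoplasm, and pancreatic lines lose about a fifth of their flux between intracellular pH 7.2 and 7.1.

External acid inhibits MCTs too, so this design cannot tell you whether export contributes to the slowing. Your conclusion holds either way. Run the experiment as planned and report a lower rate as slower glycolysis.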